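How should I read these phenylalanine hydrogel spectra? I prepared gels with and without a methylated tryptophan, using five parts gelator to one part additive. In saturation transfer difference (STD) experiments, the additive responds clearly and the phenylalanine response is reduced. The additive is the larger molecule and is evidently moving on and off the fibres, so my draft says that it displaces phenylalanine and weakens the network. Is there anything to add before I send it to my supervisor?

Gel fibres do not have a fixed number of binding sites. Even a large, exchanging additive can join them and stiffen the gel. Gelator STD can decline because more gelator is free or because tighter binding slows its release, so your result fits a stiffer, softer or unchanged network. Locate both components first.

1. Prepare a control with the same phenylalanine concentration. Once intensities plateau, integrate fully relaxed proton spectra against a coaxial standard. Rigid material is invisible, so solid fraction = 1 − visible concentration/total concentration.

2. Record carbon-13 cross-polarisation magic angle spinning (CP/MAS) spectra, which detect rigid material. Keep the gels wet, because drying precipitates solutes. Broad additive peaks suggest disordered incorporation. Sharp peaks matching pure additive, with extra powder diffraction reflections, indicate separate crystals.

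3. Saturate only the network, for example at 0 ppm with a 40 ppm reference, for 0.25–6 seconds. Calculate STD = (I₀ − Isat)/I₀ from the reference and saturated intensities. Fit STD(t) = STDmax[1 − exp(−kt)] and compare STDmax × k, which limits relaxation and rebinding bias.

4. Combine the evidence. Additive STD with broad CP/MAS peaks supports incorporation, and stiffening is plausible if more phenylalanine is also solid. Weak STD without those peaks suggests surface contact, possibly with unchanged stiffness. With neither signal, the additive probably stays dissolved. If dissolved phenylalanine rises, expect softening and follow gelation kinetics for hindered nucleation or growth.

5. Measure proton T₁ while warming. An incorporated, exchanging additive tracks the gelator, with similar values across its protons that diverge on melting. Strong negative nuclear Overhauser effects between the two also support association.

6. Confirm by rheology, treating differences near 10% in modulus or STD as possible noise.

The evidence for this scheme is narrow, and aromatic additives need not stiffen gels, so wait for your own modulus before rewriting. STD also misses incorporated molecules that exchange too slowly.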